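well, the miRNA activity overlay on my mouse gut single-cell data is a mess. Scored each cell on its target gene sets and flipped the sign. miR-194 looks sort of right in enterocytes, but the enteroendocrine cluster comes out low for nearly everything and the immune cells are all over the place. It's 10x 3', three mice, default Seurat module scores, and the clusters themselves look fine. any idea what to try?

My best bet is that the scores mostly reflect cell identity and sequencing depth. Seurat matches control genes on average expression, but predicted targets tend to have long 3′UTRs. Enteroendocrine cells express many long-UTR, neuron-like genes, so nearly every target set scores high there, and your sign flip turns that into low activity. The immune scatter is probably noise from low counts.

To check, score random gene sets matched to each target set for UTR length and expression, and plot your real scores against genes detected. If the random sets reproduce the enteroendocrine pattern, it's UTR bias. If the immune scores fan out at low depth, it's sparsity.

Then pseudobulk by cluster and mouse, keeping immune subtypes separate and aiming for at least 50 cells each. Take the top 200 or so expressed TargetScan targets per family by context++ score, and compare their relative expression with about 1,000 matched sets lacking the site. Trust patterns that hold in all three mice.

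Look for miR-375 in enteroendocrine cells and miR-142 in immune cells as positive controls, and see whether miR-194 survives. If these fail, compare within the epithelial and immune compartments separately, or fall back on small RNA data from sorted populations.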